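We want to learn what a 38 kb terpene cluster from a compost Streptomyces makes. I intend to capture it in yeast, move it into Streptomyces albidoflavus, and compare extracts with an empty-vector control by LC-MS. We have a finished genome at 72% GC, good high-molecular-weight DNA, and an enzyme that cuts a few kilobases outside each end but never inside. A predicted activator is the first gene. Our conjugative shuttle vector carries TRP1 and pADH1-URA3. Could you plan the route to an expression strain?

Your LC-MS comparison depends on recovering an intact cluster, and the key choice is where to put the homology. Build the vector in this order:

backbone – left arm – ADH1 promoter – cut site – URA3 – right arm – backbone

The customary 50 bp hooks between promoter and gene can yield nothing, and that space tolerates only about 130 bp. Long arms without counter-selection mostly yield empty vector. With long arms outside the cassette, end joining restores URA3 and kills the cell on 5-FOA, while capture removes the cassette. The arms need not sit at the cut ends.

1. Set boundaries that retain the full upstream regions of the outermost genes. Clipping your activator's promoter could leave you with a silent cluster.
2. Amplify about 1 kb at each boundary, within the genomic restriction fragment. Preserve the arms' genomic order and orientation.
3. Remove any stuffer between promoter and URA3 by overlap PCR. Leave a short linker with a site, such as PmeI, that is absent from the arms and backbone.
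4. Remove the old cassette from the backbone, then join backbone, arms and new cassette by overlap assembly.
5. Linearize, and transform spheroplasts with 0.1–0.2 µg vector and 2–4 µg digested genomic DNA. Plate without tryptophan on 1 mg/ml 5-FOA.
6. Test both ends and the middle by PCR, however few colonies appear, and confirm recovered plasmids by digestion. If most are empty, check that the uncut vector makes yeast sensitive to 5-FOA.
7. Conjugate a verified clone and the control into your host, then grow and extract them in parallel.

Evidence for this layout is too limited to predict your yield, so wait for a confirmed clone before booking instrument time.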